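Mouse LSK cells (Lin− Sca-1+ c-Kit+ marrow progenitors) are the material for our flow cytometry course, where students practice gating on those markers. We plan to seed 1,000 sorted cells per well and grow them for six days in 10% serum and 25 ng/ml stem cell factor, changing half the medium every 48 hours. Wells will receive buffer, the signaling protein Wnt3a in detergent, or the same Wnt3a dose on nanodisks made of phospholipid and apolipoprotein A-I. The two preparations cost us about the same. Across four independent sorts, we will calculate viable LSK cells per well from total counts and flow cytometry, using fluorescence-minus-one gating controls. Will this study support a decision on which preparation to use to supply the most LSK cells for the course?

What you need from this comparison is the number of living cells that fall in the LSK gate, and that is what you are measuring. Six days in serum with stem cell factor will cause considerable differentiation, and cultured cells can carry Sca-1 without being true stem cells. That would matter for transplantation, but such cells serve perfectly well for gating practice.

Counting noise should be small. Four to six doublings would turn 1,000 cells into 16,000 to 64,000. If only 5% remain LSK, you would have 800 to 3,200 per well, and acquiring half gives a sampling error of about 2.5 to 5%. Stem cell factor can dim c-Kit by driving its internalization, but every well receives the same dose, and your fluorescence-minus-one controls help place the boundary.

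The carriers could have effects of their own. Detergent might injure cells, and phospholipid or apolipoprotein A-I might alter growth independently of Wnt3a. Stability could differ too, since a preparation with a half-life of six hours would retain under 1% of its activity between feeds, while one with a half-life of a day would retain 25%. Those differences could be large, but they belong to the preparations as you would actually use them. Whichever mechanism gives more cells, your choice is the same, and the buffer wells show whether either preparation is worth buying.

Variation between sorts is the last consideration, and comparing preparations within each sort removes much of it. If the yield ratio varies by about 20% between sorts, four sorts give a standard error near 10% and a 95% interval of roughly 30% either way. A twofold advantage would be clear, and a 1.5-fold one probably would be. You might miss a 10% advantage, but at similar prices, choosing wrongly by that margin would cost you little.

Yes, I am confident that this study can support your choice of preparation for the course, so go ahead as planned.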